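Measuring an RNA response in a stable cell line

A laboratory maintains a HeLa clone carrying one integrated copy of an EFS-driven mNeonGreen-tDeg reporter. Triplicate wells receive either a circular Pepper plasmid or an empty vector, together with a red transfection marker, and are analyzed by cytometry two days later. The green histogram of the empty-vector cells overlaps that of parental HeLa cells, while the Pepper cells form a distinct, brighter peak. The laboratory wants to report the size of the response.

A tDeg reporter is continually destroyed unless Pepper RNA binds and protects it. Its contrast can collapse when synthesis outpaces degradation, as appears to happen with EFS in transiently transfected HEK293T cells. The sign of that trouble is a control that glows without any aptamer.

Here the control overlaps the parental cells. Unbound reporter is therefore not accumulating to any level that matters, and the separate Pepper peak shows that enough is made to give a usable signal. The laboratory should keep EFS and carry out the ordinary analysis.

1. Gate on live, single cells, using identical instrument settings for every sample. Use single-color controls to correct for any spill of the red marker into the green channel.

2. Select transfected cells with the same red gate in the Pepper and empty-vector samples. Do not select on green fluorescence, since that is the quantity being measured.

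3. Record the mean green fluorescence of each well, including the parental cells.

4. For each replicate, calculate activation as mean fluorescence with Pepper divided by mean fluorescence with empty vector. Report the average ratio and its spread.

5. State whether autofluorescence was subtracted. Subtraction raises the ratio, and with a control this close to the parental cells it leaves a denominator near zero. The unsubtracted ratio, shown alongside the three histograms, is the more stable summary.

6. Give the cell line, promoter, integration status and readout time with the result, because the value belongs to those conditions.

There is no reason to rebuild this clone with a weaker promoter. Doing so would probably cost signal while leaving the background, which is already at the level of autofluorescence, unchanged. The question would need reopening only if the reporter were moved into a different setting, such as transient transfection, or if the control began to brighten.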